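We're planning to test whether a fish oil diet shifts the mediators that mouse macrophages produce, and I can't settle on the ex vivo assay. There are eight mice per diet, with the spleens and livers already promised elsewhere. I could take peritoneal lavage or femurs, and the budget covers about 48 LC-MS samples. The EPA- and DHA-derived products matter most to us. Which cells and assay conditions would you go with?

I'd take resident peritoneal cells, without thioglycollate, and assay them the same day. They retain the dietary fatty acids and are rich in 12/15-lipoxygenase, which makes many of the products you want. Marrow macrophages express little of it, and a week in serum largely erases the diet's lipid signature.

Lavage with 5 to 8 mL of cold calcium-free PBS, expecting roughly a million macrophages per mouse. Split each mouse between two wells of a 24-well plate, allow an hour to adhere without serum, and rinse. Give vehicle or 2.5 µM A23187 for 30 minutes at 37°C in 0.5 mL of HBSS with calcium and magnesium. Don't add EPA or DHA, which would mask the diet effect. Stop with two volumes of cold methanol containing deuterated standards, extract cells and buffer together, and normalise to pellet protein.

That uses 32 samples. Spend the remainder on a small pilot, blanks and pooled QCs. If you want a receptor-driven response, substitute zymosan at 100 µg/mL for 1 to 2 hours.

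Make 5-, 12- and 15-HEPE and 14- and 17-HDHA your main readouts, alongside 18-HEPE, LTB5, PGE3 and their arachidonate counterparts. Resolvins may fall below detection even when everything works. Balance the diets across harvest days, and freeze a small aliquot of unstimulated cells to confirm EPA and DHA incorporation.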